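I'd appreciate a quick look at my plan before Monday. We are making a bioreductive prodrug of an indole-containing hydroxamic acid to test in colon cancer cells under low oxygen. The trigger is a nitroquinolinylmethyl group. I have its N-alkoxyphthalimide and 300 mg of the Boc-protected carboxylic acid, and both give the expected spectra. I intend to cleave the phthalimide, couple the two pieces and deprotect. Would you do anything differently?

Your plan is sound. The trigger that forces a different order is 1-methyl-2-nitroimidazol-5-ylmethyl, whose unstable hydroxylamine makes it better to alkylate a preformed hydroxamic acid. Yours is nitroquinolinylmethyl, and its hydroxylamine couples normally.

Release the alkoxyamine with hydrazine, remove the phthalhydrazide and leftover hydrazine, and join it to your acid using PyBOP and triethylamine in THF. That coupling should give around 60–90%, with the linkage through oxygen guaranteed. Then take off the Boc protection, purify, and check for unmasked drug by HPLC before dosing cells.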